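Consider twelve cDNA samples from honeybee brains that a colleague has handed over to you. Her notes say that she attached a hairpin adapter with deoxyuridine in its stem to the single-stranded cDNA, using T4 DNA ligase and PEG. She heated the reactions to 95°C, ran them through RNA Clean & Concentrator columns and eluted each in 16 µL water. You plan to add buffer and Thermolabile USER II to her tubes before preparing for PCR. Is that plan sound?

Yes, and it is worth seeing why. This enzyme gives trouble when you pipette it into a heat-inactivated ligation that still contains the ligase, PEG and old buffer. There it opens only around a tenth of the ligated product, even though free adapter in ligation buffer is cut readily. The remedy in that situation is to purify the DNA before digestion.

Now look at what is in these tubes. Your colleague's last operation was to elute from a column into water. The ligation mixture is already gone, and another column at this point would only throw away some cDNA. Her adapter also carries its deoxyuridine in the stem, which is the favorable position.

So go ahead as you intended. To each 16 µL sample, add 2 µL of 10× CutSmart and 2 µL of USER II at 1 U/µL. Give it 15 minutes at 37°C, and expect most of the hairpins to open. Follow with the usual cleanup after digestion, which removes the small adapter pieces, and then find the lowest PCR cycle number that gives enough library.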